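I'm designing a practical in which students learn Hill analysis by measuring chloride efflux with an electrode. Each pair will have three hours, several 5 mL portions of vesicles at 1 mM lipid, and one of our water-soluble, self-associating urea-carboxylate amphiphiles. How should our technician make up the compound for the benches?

Whenever a solute assembles with itself, the liquid it comes in may be part of the experiment, since that liquid can affect the form in which it arrives. Your bench bottles could therefore decide whether there is a curve to fit. Salts of this kind can work from DMSO yet give no significant electrode response from plain water, leaving the class with flat lines.

This isn't universal. Laboratories differ, and in a pH-gradient assay some of these salts do about as well from 95:5 water/ethanol as from DMSO, for reasons nobody knows.

Have the technician prepare 5 mM stocks in neat DMSO. Students should start with 100 µL, or 10 mol%, added without predilution, and raise the volume only as far as matched DMSO blanks show little leakage. Before term, compare DMSO and both aqueous solvents at one dose on one vesicle batch, and reject no compound on an aqueous result alone. Require the stock solvent and concentration beside every fitted potency.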